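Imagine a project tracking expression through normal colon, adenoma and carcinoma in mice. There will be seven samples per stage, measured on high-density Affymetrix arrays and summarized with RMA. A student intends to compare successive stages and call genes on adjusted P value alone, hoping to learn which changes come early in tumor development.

**1. What should the student examine before testing, and why?**

She should plot the difference between stage means in log2 expression (M) against their average (A), and likewise each array against a 25% trimmed-mean reference. RMA can leave trends that curve away from zero. Though small, this skew matters: correcting it can lengthen her lists or remove most of their genes.

**2. How is a curved trend corrected?**

After excluding controls, she selects one set of roughly 5,000 probe sets with stable ranks across all arrays. For each array, she fits M against A on that set by lowess, with span 0.25, then subtracts the interpolated curve from every value.

**3. Suppose many adenoma hits disappear. What should she conclude?**

They could reflect measurement distortion or real change tied to transcript abundance. Distortion is the better bet, since such curves also arise between replicates. The fit flattens either kind, so straight plots cannot separate them. She should base her account of progression on surviving findings and check key lost or gained genes by externally standardized qPCR.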